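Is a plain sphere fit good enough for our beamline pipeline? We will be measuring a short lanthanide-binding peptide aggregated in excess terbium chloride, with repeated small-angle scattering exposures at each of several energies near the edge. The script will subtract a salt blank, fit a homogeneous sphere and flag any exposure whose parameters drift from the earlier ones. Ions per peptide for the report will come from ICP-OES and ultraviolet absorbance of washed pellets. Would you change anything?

Your fit is fine for that job. The time to worry is when someone reads a binding stoichiometry from it. With this sort of peptide in excess terbium chloride, the homogeneous model attributes all the metal enriched in the aggregates to the peptide and gives around ten times the proper count, blank or no blank. Anyone who wants that number from scattering should add a peptide-free salt phase and use just the peptide phase's ratio.

You get your stoichiometry from the pellets, though, so the fit never supplies it. All the script has to do is notice when one exposure differs from another, and a simple model applied consistently does that well.

Compare repeats taken at the same energy, since contrast changes naturally as you approach the edge. Hold the fitting range and blank treatment constant, track the radius and intensity scale, and look at the curves for any flagged exposure. For the report, divide moles of terbium by moles of peptide from the pellet assays. Run the pipeline as you have designed it.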